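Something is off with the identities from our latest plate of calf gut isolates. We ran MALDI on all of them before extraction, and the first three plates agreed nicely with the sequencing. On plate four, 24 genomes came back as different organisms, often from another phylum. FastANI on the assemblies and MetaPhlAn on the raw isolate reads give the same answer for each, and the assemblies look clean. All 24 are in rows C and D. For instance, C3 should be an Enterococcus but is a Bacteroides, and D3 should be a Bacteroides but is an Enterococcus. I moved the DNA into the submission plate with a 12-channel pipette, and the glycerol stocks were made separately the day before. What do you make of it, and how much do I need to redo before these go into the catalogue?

You almost certainly swapped rows C and D when moving the DNA into the submission plate. Two rows of twelve matches two strokes of a 12-channel pipette, C3 and D3 have traded identities, and clean assemblies argue against mixing. You probably don't need to resequence anything.

First, compare all 24 sequencing identities with the MALDI calls after exchanging C and D, column by column. If all twelve pairs match, the remaining question is where the swap happened:

- If it was at the final transfer, the glycerol stocks and extraction plate are correct, and you only need to reassign the sequence files.
- If it was during extraction, the stocks should still be correct, but the leftover DNA needs relabelling too.
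- If the rows were exchanged in the sample or index sheet, the fix is again reassignment, so compare your plate map with the facility's.

Since the stocks were made separately, they are probably fine, but confirm this because they are what people will order from the catalogue. Streak both stocks from three or four columns where the C and D species clearly differ, including C3 and D3, and run MALDI. If they match the original calls, relabel the genomes. If they match the sequencing, the swap preceded stocking or lies in the MALDI records, so check all 24 and trace their source animals again.

Watch for any pair with the same or closely related species, because MALDI may not confirm which genome belongs to which stock. For those, and any well that doesn't fit the swap, regrow from the stock and resequence if the link remains uncertain.

Hold the 24 out of the catalogue until the checks are done. Then correct the reads, assemblies and metadata together, keeping a record of the old and new IDs. On future plates, a blank in a different column of each row makes row swaps easy to spot.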